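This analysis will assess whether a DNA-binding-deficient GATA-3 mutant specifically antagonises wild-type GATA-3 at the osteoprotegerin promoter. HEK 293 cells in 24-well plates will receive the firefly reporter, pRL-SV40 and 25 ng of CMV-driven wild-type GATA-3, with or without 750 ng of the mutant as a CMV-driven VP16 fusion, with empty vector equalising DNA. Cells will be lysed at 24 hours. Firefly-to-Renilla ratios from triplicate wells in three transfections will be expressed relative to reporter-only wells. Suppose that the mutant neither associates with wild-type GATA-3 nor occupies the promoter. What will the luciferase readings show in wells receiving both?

The VP16 activation domain binds Mediator, p300/CBP and general transcription factors whether or not it is attached to DNA. At 750 ng, a 30-fold plasmid excess over wild type, the fusion is likely to sequester machinery that GATA-3 needs, an effect called squelching. Empty vector balances the DNA but does not reproduce this protein load.

Wells receiving both will therefore probably give less firefly signal than wild type alone, even without any specific antagonism. Renilla may also fall, because the SV40 promoter uses some of the same machinery, but the two need not fall equally. The ratio will probably drop towards the reporter-only value, mimicking a dominant negative, although a large Renilla loss could mask this.

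A reduced ratio will consequently not be taken as evidence of specificity. We will inspect both raw signals, titrate the mutant downwards, and include unfused mutant and a comparably expressed nuclear VP16 control. We will also test an unrelated activator on its own reporter. Antagonism will count as specific only if it exceeds the VP16 control and spares that reporter.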